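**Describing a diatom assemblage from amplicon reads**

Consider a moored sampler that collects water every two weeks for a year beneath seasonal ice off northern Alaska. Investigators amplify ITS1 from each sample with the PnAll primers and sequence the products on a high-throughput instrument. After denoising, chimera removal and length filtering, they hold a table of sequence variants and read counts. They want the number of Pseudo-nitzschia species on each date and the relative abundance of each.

An amplicon library contains whatever the primers can amplify, regardless of the genus they were designed for. PnAll perfectly matches the common Arctic diatom Fragilariopsis oceanica, and other cold-water genera differ at only a base or two. The F. oceanica product, 190 bp on a fragment analyzer, lies among the Pseudo-nitzschia lengths and survives both quality and length filters.

Treating all retained reads as Pseudo-nitzschia therefore overstates richness and dilutes every real species. If F. oceanica provides three quarters of the reads, each proportion falls to a quarter of its proper value. Its seasonal rise can then look like a decline in the targets.

First, compare every variant with verified ITS1 references that include Fragilariopsis and other regional diatoms. A database containing only Pseudo-nitzschia invites false assignments. Screening these references for primer matches also shows which other organisms to expect.

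Second, classify each variant as a confirmed Pseudo-nitzschia species, an identified non-target or unassigned. This is the decisive step. Amplification alone never justifies placing a variant in the genus.

Third, merge variants of the same species, such as the two P. seriata genotypes, and count the confirmed species on each date. Adding the unassigned variants gives a generous upper estimate.

Fourth, calculate relative abundance as a species' reads divided by all confirmed Pseudo-nitzschia reads in that sample. Dates without such reads have a richness of zero and no defined proportions.

Fifth, present F. oceanica, any other non-targets and unassigned variants as separate percentages of all reads. Repeat the abundance calculation with unassigned reads in the denominator, and pursue the identity of any variant that changes the seasonal picture.

The resulting values measure amplified ITS1 copies. Their agreement with cell proportions is unestablished and can be examined by counting preserved samples. Where nearly all reads prove to be Pseudo-nitzschia, restricting the denominator makes little difference.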